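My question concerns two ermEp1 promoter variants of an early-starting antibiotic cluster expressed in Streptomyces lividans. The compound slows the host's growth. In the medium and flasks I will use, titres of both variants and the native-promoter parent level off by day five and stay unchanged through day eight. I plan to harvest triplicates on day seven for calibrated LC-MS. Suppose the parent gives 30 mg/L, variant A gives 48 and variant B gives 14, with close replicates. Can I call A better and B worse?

Yes, for final titre under these conditions, that would be the right reading.

A single harvest can mislead when strains are caught at different stages of production. In a few heterologous clones making self-toxic pamamycins, ermEp1 derivatives are known to delay and lengthen production, so sampling at the parent's peak can catch a good strain unfinished. Your three strains, however, have all levelled off by day five and hold steady through day eight. Day seven lies on everyone's plateau, and B has no further accumulation for you to miss.

Carry out the comparison in the ordinary way.

1. Start three independent cultures per strain from matched inocula. Keep the medium, flasks and growth conditions you described, since those are the conditions in which the plateaus are known.

2. Harvest all nine cultures on day seven. Take equal volumes and extract them by the same procedure so that recovery is comparable.

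3. Run the extracts in mixed order with blanks and a calibration series. Dilute any that exceed the calibrated range. If the antibiotic has several congeners, quantify the one you need, or the total if that is your goal.

4. Calculate each strain's mean and standard deviation, treating each culture as one replicate. Check that the differences from the parent are large relative to their uncertainty.

5. Divide each variant's mean by the parent's. Your supposed values give 48/30, or 1.6 times the parent, for A, and 14/30, or a little under half, for B.

Describe these as differences in final product titre, because the assay does not measure transcription. No extra sampling times are needed to support that statement. If the numbers come out as you suppose, report B as the lower producer and take A forward.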